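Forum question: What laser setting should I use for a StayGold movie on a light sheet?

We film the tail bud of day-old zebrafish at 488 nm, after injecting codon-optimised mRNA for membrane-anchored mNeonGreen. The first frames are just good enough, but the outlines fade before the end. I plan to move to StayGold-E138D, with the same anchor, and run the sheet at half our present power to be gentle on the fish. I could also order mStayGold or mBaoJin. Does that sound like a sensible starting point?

Your first frames have no signal to spare, and E138D is a dim variant. In this kind of embryo, on a confocal at 488 nm, it gives about half the signal of mNeonGreen. If that carries over to your light sheet, halving the power will leave you about a quarter of what you have now.

I would order mStayGold, which roughly equals mNeonGreen in brightness. mBaoJin falls below it. All three variants fade more slowly than mNeonGreen under the same illumination, and that is the reason to switch. Since those comparisons apply to confocal imaging, set your sheet as follows.

1. Prepare the candidate and mNeonGreen with the same membrane anchor and codon optimisation.
2. Inject each at the one-cell stage together with membrane-targeted mScarlet3 mRNA, using 40 pg of each mRNA. Red corrects for the volume injected, although it cannot tell you how much green protein was made.
3. Image both groups at a day old with identical settings, and record each channel with the laser off.
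4. Subtract those backgrounds, divide mean green by mean red, and average within each embryo.
5. Divide the candidate's ratio by the mNeonGreen ratio to get its relative brightness. If they match, leave the power alone. If the candidate is lower, try your present power divided by that number, and confirm that the usual signal returns.
6. Compare fading from matched starting signals, because a dim protein looks unfairly good at equal power.

On a confocal, doubling the power gives comparable E138D images and still outlasts mNeonGreen, though the bleaching evidence has little replication. StayGold does fade under strong light, and the doubled dose has not been shown to be harmless, so inspect the embryos if you go that way.

Start with mStayGold at your full present power, and raise it only if the ratio comes out low.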